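The fluid bathing the brain picks up some of the labelled water used to measure blood flow by MRI. The usual analysis sets this fluid's signal to zero, so neighbouring grey matter gets the credit and its flow is overestimated. A wrongly fixed term corrupts the terms being estimated.

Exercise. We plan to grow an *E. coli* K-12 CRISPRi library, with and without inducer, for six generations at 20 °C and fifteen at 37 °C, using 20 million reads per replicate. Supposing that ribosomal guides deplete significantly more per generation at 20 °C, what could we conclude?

Solution. We could not yet claim a special need for ribosomes in the cold. Scoring per generation sets curvature to zero, like the fluid's signal, and temperature takes the credit for any that exists. If depletion levels off, perhaps because counts bottom out, the shorter screen looks harsher. Replicates share this bias.

Because fold changes need not scale with generations, plot the warm values against the cold. Unless they follow a straight line of slope 2.5, correct the counts, rather than adding a term as in MRI. Estimate each strain's doublings as culture generations plus its log2 fold change. Align doublings across all induced samples by cyclic LOESS, convert back to counts, and test the temperature-by-induction interaction, leaving uninduced counts unchanged. Alignment can erase a real, widespread cold effect, so settle the ribosomal question by measuring individual knockdown strains' growth rates.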